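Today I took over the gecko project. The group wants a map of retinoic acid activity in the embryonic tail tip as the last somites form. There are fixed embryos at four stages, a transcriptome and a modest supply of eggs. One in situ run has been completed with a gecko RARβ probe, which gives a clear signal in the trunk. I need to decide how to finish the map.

First I must find a gene whose staining falls when I block signalling in the gecko tail tip itself. The trunk signal tells me only that the probe works. In the late chick tailbud, RARβ is weak despite active signalling, while Crabp2 reveals it. Relying on RARβ alone could make me label responding tissue as silent.

I will make antisense probes for both, checking that my Crabp2 template is not Crabp1. They are sensible candidates because their known response elements differ, with DR5 for RARβ and DR1/DR2 for Crabp2. That explanation for their behaviour is unproven, and I cannot assume the elements are conserved in geckos.

Next I will culture matched tail tips, starting from the chick conditions and adjusting them to keep gecko tissue healthy. That means 24 hours with vehicle, RAR and RXR antagonists at 5 µM, the synthesis inhibitor disulfiram at 1-10 µM, or all-trans retinoic acid at 100 nM. For each probe, I will develop all treatments together. I will keep a target if both kinds of inhibition reduce its local staining, though I should not expect every specimen to respond. Added retinoic acid should raise it, but that alone would not show what drives normal expression.

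Then I will stain all four stages for whichever target passes, and stain siblings for Raldh2 and Cyp26a to locate likely sources and sinks. I will cut medial sagittal, lateral sagittal and transverse sections, scoring mesoderm progenitors separately from the neural and notochord parts of the chordoneural hinge.

I should not expect the chick pattern, which itself rests on small, qualitative samples. The mouse tailbud expresses Raldh2 yet apparently makes no retinoic acid, so species can differ. If neither target passes, I will try others and leave the question open meanwhile. Any final map will show responding regions without giving concentrations.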